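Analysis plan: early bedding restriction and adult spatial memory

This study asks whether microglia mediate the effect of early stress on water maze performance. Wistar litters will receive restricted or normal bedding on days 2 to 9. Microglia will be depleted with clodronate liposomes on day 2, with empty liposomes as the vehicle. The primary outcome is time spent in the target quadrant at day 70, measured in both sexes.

Both bedding conditions will also include saline and uninjected groups. Empty liposomes can alter neonatal microglia, so clodronate could prevent a deficit that dosing helped produce, although this remains unproven.

We will estimate restricted minus normal means by treatment and sex, and compare them using interaction contrasts with confidence intervals, accounting for litter. Microglial involvement in stress alone will be supported only if all three controls show similar deficits that clodronate reduces. A deficit limited to empty liposomes will suggest a vehicle interaction, and one shared only with saline will implicate the procedure.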